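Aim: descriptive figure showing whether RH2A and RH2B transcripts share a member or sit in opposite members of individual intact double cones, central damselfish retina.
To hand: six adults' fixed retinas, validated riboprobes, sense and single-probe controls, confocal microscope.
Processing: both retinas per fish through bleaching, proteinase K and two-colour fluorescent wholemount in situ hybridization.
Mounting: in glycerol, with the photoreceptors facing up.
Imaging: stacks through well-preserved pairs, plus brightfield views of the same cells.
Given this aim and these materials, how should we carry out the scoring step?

Opsin transcripts are made in each cone's nucleus and accumulate mainly in the surrounding cytoplasm and the myoid of the inner segment. The protein travels onward to the outer segment, so the relevant hybridization signal lies below the photoreceptor tips. The two members of a double cone have separate cytoplasm, and fixation holds their RNA in place, making transfer between partners implausible.

Bleaching clears pigment that would obscure the signal, and proteinase K admits the probes. Either can cost some RNA or damage structure, and mounting can tilt or separate cells. Such losses would matter for an estimate of how common each arrangement is across the retina. Here the aim is to describe intact pairs, so selecting well-preserved ones is appropriate, and brightfield shows their outlines independently of the labels.

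A probe could next bind the related RH2 transcript or stick nonspecifically, and its fluorescence could leak into the other channel. Each might mimic coexpression, but probe validation addresses the first, sense controls the second, and single-probe controls the third. Light from neighbouring members could also be superimposed in a projection. With photoreceptors facing up, partners lie side by side, and the individual confocal sections retain the depth information needed to assign signal even in tilted pairs. None of these steps calls for another experiment.

Scoring can therefore be done directly by eye on the planned images. In central retina, identify intact pairs and their shared boundary in brightfield, then follow each member through the inner-segment sections of the stack. Record it as RH2A only, RH2B only, both or neither, relative to the control background. One label in each partner indicates opposite members, while both labels within one outline through successive sections indicate a shared member. Pairs showing another pattern or an unresolved boundary are recorded as such. Work through both retinas of all six fish, and present representative pairs as separate channels, a merge and brightfield, stating how many fish showed each arrangement.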